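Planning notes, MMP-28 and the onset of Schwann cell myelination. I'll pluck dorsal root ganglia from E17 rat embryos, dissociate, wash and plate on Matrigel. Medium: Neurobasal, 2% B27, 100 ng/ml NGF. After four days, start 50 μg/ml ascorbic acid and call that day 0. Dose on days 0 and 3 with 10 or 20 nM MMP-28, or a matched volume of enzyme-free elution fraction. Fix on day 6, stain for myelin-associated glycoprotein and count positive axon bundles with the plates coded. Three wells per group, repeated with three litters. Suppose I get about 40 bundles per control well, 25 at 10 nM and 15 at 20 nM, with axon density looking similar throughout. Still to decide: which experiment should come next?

Myelin-associated glycoprotein is made by oligodendrocytes as well as Schwann cells, so the stain alone doesn't identify the myelinating cell. Could stray spinal cord tissue account for these counts? It would have to supply enough oligodendrocytes to label a large share of 40 bundles per well, in all three litters. At E17 the ganglia are discrete and can be plucked clear of the cord, and they bring abundant Schwann cell precursors of their own. Any rare central cells would be spread across all groups from the same suspension. They can't reasonably explain the result, so I'll read this as Schwann cell myelination.

The counts fall by about 38% at 10 nM and 63% at 20 nM. With coded plates, a matched elution control and similar axon density, that supports a dose-dependent inhibition of early myelination by added MMP-28.

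The next question is whether the cultures' own MMP-28 does the same job, so the next experiment is to block it. I'll use two neutralising antibodies against separate MMP-28 epitopes, applied singly, alongside non-immune IgG and untreated wells. I'll keep the same medium, dosing on days 0 and 3, fixation on day 6 and coded counting, with three wells per group from each of three litters. If endogenous MMP-28 acts as a brake, both antibodies should raise the count above the control level of about 40 bundles without changing axon density.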